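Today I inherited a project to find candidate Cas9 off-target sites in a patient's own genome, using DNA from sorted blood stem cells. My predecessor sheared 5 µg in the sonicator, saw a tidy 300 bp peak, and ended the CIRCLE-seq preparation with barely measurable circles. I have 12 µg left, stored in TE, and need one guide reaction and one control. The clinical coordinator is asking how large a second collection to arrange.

The fraction of DNA that ends up as circles can depend heavily on how it was fragmented. If I size a collection from the sonicated attempt, I may be asking a patient to make up for an avoidable loss. Even the nominal 1% recovery would demand 50 µg, while enzymatic fragmentation may return several percent.

The tidy peak tells me only about length. A fragment survives only with adapters on both ends, so if one end in ten ligates, one fragment in a hundred remains. Sonication may leave ends that ligate poorly, although that explanation is untested.

Here is my plan.

1. I will exchange the TE for EDTA-free buffer so that the enzymes are not inhibited.
2. I will run a short KAPA HyperPlus time course on a little of the extract, then digest 4 µg to an average of 300 bp.
3. I will end-repair, A-tail and ligate the uracil-containing stem-loop adapter, then clear incomplete products with lambda exonuclease and exonuclease I.
4. After USER enzyme and polynucleotide kinase, I will circularize at 5 ng/µL and destroy linear leftovers with Plasmid-Safe DNase.
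5. I will divide circle mass by input mass, then divide the 500 ng I need by that fraction. At 5%, for instance, I would need 10 µg altogether, which I have.
6. With enough circles, I will cleave 250 ng in 100 µL with 90 nM each of Cas9 and guide, run the control without nuclease, and prepare and sequence both libraries.
7. I will check that the intended target ranks near the top and that the consensus fits the guide and PAM. I will inspect odd reads, since enzymatic fragmentation occasionally joins nearby sequences from opposite strands.
8. I will confirm candidates by amplicon sequencing of edited and unedited cells, allowing for background near 0.1%.

Support for the yield gain is limited, and its effect on sensitivity is unknown. I will ask the coordinator to wait for my number from step 5.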